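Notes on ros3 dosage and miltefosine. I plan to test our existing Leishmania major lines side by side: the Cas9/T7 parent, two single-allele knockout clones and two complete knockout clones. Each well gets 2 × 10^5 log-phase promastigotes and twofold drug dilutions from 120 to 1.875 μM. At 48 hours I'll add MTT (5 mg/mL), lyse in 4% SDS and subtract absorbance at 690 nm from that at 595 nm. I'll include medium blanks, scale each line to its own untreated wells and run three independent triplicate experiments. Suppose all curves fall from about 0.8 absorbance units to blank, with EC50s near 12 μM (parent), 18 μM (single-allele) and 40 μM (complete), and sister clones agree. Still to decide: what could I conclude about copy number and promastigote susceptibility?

We can start with what separates these lines apart from ros3. Scaling each to its own untreated wells cancels any constant difference in formazan produced per cell, but it doesn't automatically cancel growth rate. A slower line goes through fewer divisions in 48 hours, which can make a growth inhibitor look weaker.

How much room do we have for that here? Every line starts at the same inoculum and reaches about 0.8 untreated, so there is no sign of a substantial growth difference. To hide one, we would need compensating MTT reduction per cell or a shared plateau. Even then, all the curves fall to blank, which indicates that we are following loss of viability as well as slowed division. Modest growth differences could nudge an EC50, but are very unlikely to move it from 12 to 40 μM.

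Could editing and cloning have introduced something else? The Cas9/T7 parent is the appropriate background, and agreement between sister clones makes a chance change in one clone a poor explanation. The direction also fits the mechanism: Ros3 partners the miltefosine transporter, so losing it should reduce uptake. The 1.5-fold shift is the less secure one, being smaller than one dilution step, but a fitted curve can resolve that if it holds across your independent experiments. All three EC50s lie well inside the tested range.

We can conclude that reducing ros3 copy number lowers promastigote susceptibility to miltefosine in a graded way: losing one allele raises the EC50 about 1.5-fold, and complete loss raises it about 3.3-fold. One remaining allele doesn't fully maintain parental sensitivity, and the complete knockouts are still susceptible at higher concentrations. An add-back would strengthen the attribution, but the comparison stands as designed, for promastigotes under these culture conditions.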